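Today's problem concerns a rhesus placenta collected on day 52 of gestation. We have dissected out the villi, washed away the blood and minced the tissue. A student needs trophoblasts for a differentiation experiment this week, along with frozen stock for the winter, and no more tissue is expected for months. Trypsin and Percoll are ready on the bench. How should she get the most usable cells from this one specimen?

She should digest it eight times and build her stock from the last five harvests. Instinct says to take the first three and stop before the stroma comes loose. But those harvests tend to contain debris and a few cells that attach and freeze poorly. Expect the later ones to be far richer and roughly twice as pure.

Here is the procedure, with all digestion at 37 °C. Round one is 10 minutes in 0.1% trypsin, and round two is 10 minutes in 0.2%, both without agitation. Round three is 30 minutes in 0.2% with agitation. She sets these three aside for comparison only.

She then repeats the third round five times. After each, she lets the fragments settle, removes the supernatant and adds serum to it to reach 10%. She pellets and combines these harvests, passes them through gauze and nylon mesh, and spins them for 20 minutes on a 30%/65% Percoll step gradient. The washed interface cells go onto collagen or are frozen in 10% DMSO.

Next comes the check. She processes the early pool the same way, cultures both for 24 hours, and stains cytokeratin 7, vimentin and nuclei together. Counting 100–200 cells per field, she subtracts the double-positive cells from the keratin-positive cells, divides by total nuclei and multiplies by 100. Her target is at least 90%.

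Notice that subtraction. The main impurity is an unidentified double-positive population in the early pool, so keratin alone would make both pools look clean. The feared stromal cells tend to be rare, perhaps because Percoll and attachment remove them.

This schedule comes from one laboratory, and the ideal boundary is unknown. With a new trypsin lot, she should assess each round for purity, yield, attachment and thaw recovery. She should also log cumulative digestion, since stronger opening rounds may advance the useful window of minutes 50–200. She stops when yield falls or vimentin-only cells climb.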